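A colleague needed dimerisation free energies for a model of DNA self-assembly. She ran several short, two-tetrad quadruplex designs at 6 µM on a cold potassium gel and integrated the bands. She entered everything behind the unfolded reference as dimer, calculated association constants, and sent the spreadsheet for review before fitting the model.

Most people would start with those band intensities, but loop topology can place a folded monomer in the same slow zone, making its "association constant" meaningless. Assign the species first. Two-tetrad monomers have several imino NMR peaks beyond 12.0 ppm, exchange at once in D2O, and become more prominent when DNA or potassium is cut tenfold. Multimers lie mostly under 11.7 ppm, retain some signal overnight, and tend to show melting hysteresis, which should be checked near 6 µM. Only then calculate K = [dimer]/[monomer]², using concentrations from one equilibrated sample.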